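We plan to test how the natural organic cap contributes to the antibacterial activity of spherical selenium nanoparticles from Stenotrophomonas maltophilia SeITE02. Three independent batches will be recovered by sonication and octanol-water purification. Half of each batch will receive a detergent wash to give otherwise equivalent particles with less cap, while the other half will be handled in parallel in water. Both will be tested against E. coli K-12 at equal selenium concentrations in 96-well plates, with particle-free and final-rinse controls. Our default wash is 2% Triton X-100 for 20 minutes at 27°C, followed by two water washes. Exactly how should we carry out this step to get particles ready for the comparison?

The comparison will register a difference in bacterial growth at equal total selenium. Cap loss could cause that difference, but so could anything else the wash changes.

Free Triton is a minor concern, because E. coli with an intact outer membrane tolerates it well and the final-rinse control tests for carryover. Selenium lost during washing is covered by dosing on the recovered material.

Aggregation is harder to dismiss. The cap helps keep these particles dispersed, so stripping it and then pelleting them in water can produce clumps that expose less surface and settle in the wells, though some labs find size growth after detergent treatment and others do not. Activity could then fall even if the cap had no antibacterial role of its own, and neither control would reveal why. An unchanged result is also ambiguous, since Triton is mild and may leave tightly bound protein in place. The wash therefore cannot be assumed to yield equivalent particles with less cap.

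Each batch should be split, with one half mixed gently in 2% Triton for 20 minutes at 27°C and the other in water. Both are collected with the gentlest spin that recovers them, washed twice in sterile water and redispersed by identical brief, cooled bath sonication. Selenium is then measured to set the doses. Because red selenium particles absorb and scatter light, growth should be read by viable counts.

Two checks on the first batch should decide whether this recipe is used for the rest. One is particle-bound protein and carbohydrate per unit selenium, using detergent-compatible assays. The other is the size distribution by dynamic light scattering in the assay medium, at the start and end of a mock incubation. If cap falls while size holds, the wash can stand. If size grows, it should be made milder, and if cap remains, stronger. Unless some condition passes both checks, there is a substantial risk of attributing to the cap an effect of aggregation, or of dismissing a cap that was never removed.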